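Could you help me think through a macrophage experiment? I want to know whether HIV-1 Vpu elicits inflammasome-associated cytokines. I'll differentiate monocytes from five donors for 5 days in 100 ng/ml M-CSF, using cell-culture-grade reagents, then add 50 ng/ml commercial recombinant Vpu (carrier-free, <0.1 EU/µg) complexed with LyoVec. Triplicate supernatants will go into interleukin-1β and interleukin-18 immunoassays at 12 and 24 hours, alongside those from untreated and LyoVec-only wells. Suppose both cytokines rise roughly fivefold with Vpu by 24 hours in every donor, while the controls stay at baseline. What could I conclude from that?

After five days in M-CSF, the macrophage is adherent, actively endocytic and largely unprimed. It holds some pro-IL-18 but little pro-IL-1β. Within minutes to hours of dosing, it takes up lipid complexes, and over the following hours it can make precursor, process it and release cytokine. The supernatants at 12 and 24 hours record that accumulated response, even if the cell has since quietened.

The cell could also encounter endotoxin arriving with the protein, which the LyoVec-only wells would not reveal. However, 50 ng/ml at less than 0.1 EU/µg contributes under 0.005 EU/ml, roughly 0.5 pg/ml of lipopolysaccharide. Substantial release of both cytokines would ordinarily need orders of magnitude more, so this is an unlikely explanation even with lipid delivery. Any endotoxin in shared reagents, and any stress from the lipid or handling, also reaches the control cells, which remain at baseline.

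A cell injured by a membrane-active protein might instead spill precursors that some immunoassays detect. Simple leakage from a resting cell would supply little IL-1β, though, so a rise in both cytokines favours an active response. It still does not identify the processing enzyme or distinguish secretion by living cells from pyroptosis.

The result would support the conclusion that LyoVec-delivered recombinant Vpu elicits IL-1β and IL-18 release from human M-CSF macrophages, roughly fivefold by 24 hours across these donors. This is consistent with inflammasome activation. Establishing that mechanism would require evidence such as caspase-1 dependence and cleaved cytokine, and the effect of Vpu made during infection remains a separate question.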